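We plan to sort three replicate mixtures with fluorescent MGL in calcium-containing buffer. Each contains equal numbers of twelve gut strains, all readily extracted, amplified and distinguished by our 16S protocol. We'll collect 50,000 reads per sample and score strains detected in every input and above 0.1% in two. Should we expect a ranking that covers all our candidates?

**Best answer:** The usual worry is that MGL needs calcium, but your buffer supplies it.

More interesting is the cutoff applied before any candidate is examined, since such rules can remove an entire class of true positives. Drug modellers who keep only familiar ligand poses can lose their best receptor model, possibly because an oddly shaped pocket suits other compounds.

For that to happen, some real candidate must lack the required property. In stool, rare or introduced binders can be undetected in the input, and need separate testing in culture. Your candidates each make up about 8% of the cells and all amplify well. Even allowing for differences in 16S copy number, each should sit far above 0.1%.

So expect all twelve to pass, and keep your filter. For each replicate, multiply the proportion of lectin-positive events by the strain's relative abundance in the positive fraction, and divide by its input abundance. Rank by the mean and proceed to your usual binding assays.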